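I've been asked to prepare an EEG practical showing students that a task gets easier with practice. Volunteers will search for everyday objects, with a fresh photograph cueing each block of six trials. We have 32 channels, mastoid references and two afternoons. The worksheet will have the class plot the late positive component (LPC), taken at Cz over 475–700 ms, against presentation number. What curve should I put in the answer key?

My first impulse is a downward line: less effort, smaller component, lower voltage. But that last step depends on the component being positive, and all I have for that is a worksheet heading. Any deflection below baseline moves upward as it weakens. I need to know what these particular stimuli evoke.

The downward line belongs to simple shapes. Photographed objects tend to give a largely negative waveform, ending in something like a frontocentral slow wave that lessens with repetition. I couldn't have deduced that, as its cause is unknown, and the evidence comes from just one laboratory. Still, my best prediction is a rising curve. Students told that it is an LPC would conclude that practice makes searching harder, even as reaction times fall.

I'll put a tentative upward curve in the key and take the component's name off the worksheet. The class will first combine all presentations, plot Fz, Cz and Pz, and map the late window. They can then decide between a centroparietal positivity and a frontocentral negativity. They'll fill in separate columns for the N2 at 200–250 ms, the N400 at 350–450 ms and the signed late mean. If the wave is negative and frontocentral, the key will say that a positive later-minus-first value means that it has become smaller.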